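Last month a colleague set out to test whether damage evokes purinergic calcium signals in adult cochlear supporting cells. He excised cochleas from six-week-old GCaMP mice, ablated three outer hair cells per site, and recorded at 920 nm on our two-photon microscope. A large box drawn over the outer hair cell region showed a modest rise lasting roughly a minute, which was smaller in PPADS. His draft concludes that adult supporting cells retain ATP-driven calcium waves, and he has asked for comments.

Most people would check, as he did, that the rise recovers and that a blocker suppresses it. Unfortunately, cochlear epithelium containing no indicator can pass both tests, with much the same duration. In adults, this brightening favours the very region he boxed.

The draft chiefly needs the same three-cell ablations in several GCaMP-negative littermates, with age, turn, depth, power and gain unchanged. One blank recording would settle little, since the effect often fails to appear. Both genotypes need fresh-site lesions before and during PPADS, alongside untreated pairs. He should compare background-corrected F − F₀, using the preceding 30 seconds for F₀, because ratios flatter dim tissue.

I would also replace the box with cell outlines from a standard-deviation projection, verified by GFP staining. Brief, staggered calcium transients can average into a smooth hump resembling the tissue signal.

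His conclusion may survive, as the confound is thinly documented and its size here is unknown. It stands if expressing cells show a clearly larger rise, and a larger drug effect, than negative tissue. For now, he has shown a fluorescence increase that PPADS reduces.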